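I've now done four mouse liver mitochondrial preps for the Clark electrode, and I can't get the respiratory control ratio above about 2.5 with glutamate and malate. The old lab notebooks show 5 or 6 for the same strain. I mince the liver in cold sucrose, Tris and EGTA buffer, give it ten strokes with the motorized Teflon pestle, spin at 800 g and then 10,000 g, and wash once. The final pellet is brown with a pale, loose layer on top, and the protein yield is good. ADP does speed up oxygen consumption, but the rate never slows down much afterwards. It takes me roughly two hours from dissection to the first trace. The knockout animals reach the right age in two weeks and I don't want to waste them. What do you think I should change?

My first change would be to discard that pale, loose layer. It contains broken mitochondria and microsomes, whose ATPase activity recycles ATP to ADP and keeps state 4 high. Swirl it off with a little buffer, keep only the firm brown pellet, and wash twice at 7,000 to 8,000 g. Expect a lower yield.

Next, reduce damage by using three or four slow strokes at about 500 rpm with a loose pestle, on ice. Fatty acids also uncouple, so wipe fat from the tubes and add fatty acid-free BSA, 0.5% for isolation and 0.1% in the chamber. Keep the final suspension concentrated, around 50 mg/ml, and aim to be recording within 60 to 90 minutes.

To tell these apart, add oligomycin at about 1 µg/ml after a 150 µM ADP pulse should have run out. A sharp fall points to ATP recycling, while a persistently high rate means leaky membranes or uncoupling. Improvement with BSA implicates fatty acids, and stimulation of state 3 by 10 µM cytochrome c shows outer membrane damage.

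If the ratio stays low, clean the chamber with ethanol and then water to remove residual uncoupler, and remake the buffers, checking pH and phosphate. A Percoll gradient is the fallback. Practice on spare wild types until two consecutive preps reach about 5, then run a control alongside each knockout.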